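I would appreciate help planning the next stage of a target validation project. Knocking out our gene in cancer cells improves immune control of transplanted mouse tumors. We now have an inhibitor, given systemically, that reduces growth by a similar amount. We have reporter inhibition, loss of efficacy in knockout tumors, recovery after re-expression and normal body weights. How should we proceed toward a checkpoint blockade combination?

First, put the inhibitor and the knockout through the same two immune tests: which way leukocyte numbers move, and whether the benefit needs T and B cells. Your controls tie the growth effect to the target, but the drug also reaches leukocytes and their precursors. Neither normal weight nor unchanged growth of dosed knockout tumors rules out immune suppression.

1. Set up vehicle, drug, wild-type and knockout groups in both immunocompetent and Rag2-deficient mice.
2. Before predicting the outcome, list the compound's other activities. Anything that harms dividing cells could reverse the immune effect. Acriflavine, which inhibits topoisomerases as well as Ago2, can cut tumor leukocytes by about half and work without adaptive immunity. Deleting Ago2 can slow growth equally while tripling leukocytes and depending on that immunity.
3. Around the fifth treatment day, count CD45+ cells and their subsets per milligram of tumor. Sampling early limits distortion from unequal tumor sizes. Repeat at later times.
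4. For every intervention and host, compute R = mean tumor volume with intervention / mean control volume. Test the intervention-by-host interaction using log volumes. If R rises toward 1 in deficient mice, the benefit needs adaptive immunity. If it remains equally low, it does not, though innate immunity may be involved.
5. Should counts decline, examine blood, spleen and treated knockout tumors. Losses there suggest action beyond the target in cancer cells, which could mean either off-target toxicity or inhibition of the host's own protein.
6. Advance the drug as a stand-in only when both immune tests agree with the knockout. Failing that, argue mechanism from the genetics and assess another compound before any combination.

The evidence for such reversals is slim, other groups' experience is mixed, and your inhibitor may behave quite differently from acriflavine. These comparisons will tell you whether the concern applies to your model.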